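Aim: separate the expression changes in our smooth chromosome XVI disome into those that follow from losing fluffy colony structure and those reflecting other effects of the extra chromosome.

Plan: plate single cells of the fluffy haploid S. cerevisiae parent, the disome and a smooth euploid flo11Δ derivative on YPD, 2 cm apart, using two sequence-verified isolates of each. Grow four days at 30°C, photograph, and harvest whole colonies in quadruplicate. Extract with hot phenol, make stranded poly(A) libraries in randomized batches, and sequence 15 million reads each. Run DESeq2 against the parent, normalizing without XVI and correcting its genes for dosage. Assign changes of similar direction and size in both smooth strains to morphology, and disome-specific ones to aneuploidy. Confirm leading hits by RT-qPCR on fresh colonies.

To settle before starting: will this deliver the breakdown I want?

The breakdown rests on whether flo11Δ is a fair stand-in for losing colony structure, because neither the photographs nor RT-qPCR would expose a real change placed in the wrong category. Could the strains share something besides smoothness? If extra XVI represses FLO11, both are also short of Flo11. Reasoning only raises that possibility, but experimental evidence, though still thin, indicates that it matters: deleting FLO11 changes expression broadly, whereas losing structure can change very little.

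Run unchanged, your experiment would probably show many of the disome's strongest changes recurring in flo11Δ. Both isolates would agree, RT-qPCR would confirm them, and you would wrongly conclude that smoothness drives much of the response.

Add two euploid cis3Δ isolates as your morphology control, verifying that this cell wall mutant is smooth and keeps most FLO11 expression in your background. Treat only changes common to all three smooth strains as candidate morphology effects, and report overlap with flo11Δ alone as reproduced by Flo11 loss.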